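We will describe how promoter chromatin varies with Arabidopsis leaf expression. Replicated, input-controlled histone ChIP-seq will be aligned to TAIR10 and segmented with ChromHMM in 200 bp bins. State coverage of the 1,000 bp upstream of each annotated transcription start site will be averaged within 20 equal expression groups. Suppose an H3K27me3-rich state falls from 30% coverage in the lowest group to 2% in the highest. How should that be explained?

Our readout is the fraction of upstream sequence assigned to an H3K27me3-rich state, averaged over genes and leaf cell types. So 30% mostly means that a subset of silent genes carries the state, rather than every promoter being partly marked.

Could misplaced start sites create the trend? Weakly expressed genes are often less well annotated, but errors are typically tens to a few hundred bases, whereas H3K27me3 domains usually span the gene and its flanks over kilobases. Shifting our window would blur the edges, but would hardly produce a fifteenfold difference.

Could we just be seeing nucleosome abundance? Active promoters have a depleted region, but it occupies only a small part of our kilobase, and input controls address accessibility and mapping biases. If the mark were unrelated to expression, we would expect a fairly flat profile, perhaps with a modest dip.

We should explain the decline as the expected association of Polycomb chromatin with silent genes. PRC2 marks many developmental and tissue-specific genes that are off in leaves, while active chromatin opposes its deposition. Other weakly expressed genes are silent by other routes, and the residual 2% could reflect neighbouring domains or mixed cell types. The trend is sound, though it doesn't establish whether marking precedes silencing at any given gene.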